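When does passing a test fail to show success? Stem cells frozen in hydrogels can look fully viable the day after thawing, then secrete less, stop growing and die. Overly fast cooling probably inflicts damage that the early stain cannot see.

An assay for DNA loading into the ring-shaped protein cohesin has a similar weakness. It counts DNA retained after cold salt washes, but a half-finished complex retains DNA too, and only a long, warm salt incubation separates them. Both tests demand less than the outcome they are taken to prove.

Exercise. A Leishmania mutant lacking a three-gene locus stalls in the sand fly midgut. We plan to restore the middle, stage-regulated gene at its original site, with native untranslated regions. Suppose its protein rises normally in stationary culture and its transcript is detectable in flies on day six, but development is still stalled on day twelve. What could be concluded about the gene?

Solution. Neither check demands what rescue requires, namely protein inside the fly. The culture result resembles next-day viability, being true only of the circumstances tested. The transcript resembles the half-finished complex, being a real step that need not lead further. Together they can overstate expression and prompt a false verdict of "not sufficient".

The analogies supply no mechanism, and none is known. Nevertheless, limited evidence shows that such add-backs can pass both checks with no detectable protein in flies. So far, we know only that the construct did not rescue.

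Repeat with wild type, deletion, single-gene and intact whole-locus lines. Stain gut-derived cells and cultured add-back cells with identical settings, taking background from gut-derived deletion cells. Compare within morphological stages. Proper protein expression, together with whole-locus rescue, establishes insufficiency. Protein missing from a normally expressing stage implicates the construct. If that stage is never reached, the absence could be either the reason for the arrest or its result, and sufficiency remains open.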